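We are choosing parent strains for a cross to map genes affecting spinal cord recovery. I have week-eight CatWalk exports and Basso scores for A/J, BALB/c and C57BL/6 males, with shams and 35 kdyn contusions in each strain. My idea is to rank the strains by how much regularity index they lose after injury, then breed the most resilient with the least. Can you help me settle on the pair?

A quick ranking could name A/J your most resilient strain even if it recovers worst. Its shams may reach only about 50% regularity, so a small loss can simply reflect a poor starting point. Print position has the same weakness, and your cross could end up mapping inherited walking style.

Establish each strain's deficit against its own shams first. In A/J, lead with girdle support, which is 100 × time borne only by the two front or two rear paws / total analyzed time. Put four-paw support next. In BALB/c, examine diagonal support, print position and regularity. In C57BL/6, examine print position and hindpaw base of support.

Work from per-mouse means of at least three clean runs, use two-sided tests, and check whether speed explains the differences.

Because these outcomes have different scales, choose the parents by their Basso deficits, with gait as corroboration. Expect A/J to be a candidate poor recoverer and C57BL/6 a better one. These preferences come from a single laboratory, so verify them in your files before breeding.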